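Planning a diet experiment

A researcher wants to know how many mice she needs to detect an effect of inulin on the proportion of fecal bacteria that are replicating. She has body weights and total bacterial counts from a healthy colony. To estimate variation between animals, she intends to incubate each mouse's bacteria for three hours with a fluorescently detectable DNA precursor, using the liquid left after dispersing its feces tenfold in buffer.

A power calculation needs a pilot that measures a real signal. In diluted fecal supernatant alone, incorporation of the precursor EdU is essentially absent, probably because the liquid cannot sustain replication. The pilot would estimate the variance of background noise, and no number of mice would repair the assay.

The remedy is to use equal parts supernatant and reduced BHI broth with hemin, which labels about as well as undiluted broth. Dilute washed cells 1:10 into it and incubate anaerobically at 37°C for three hours with 20 µM EdU. Fix, click on a fluorescent azide and counterstain the DNA. For each mouse, subtract the positive fraction in a clicked no-EdU tube from that in the labeled tube. Use the standard deviation of these corrected fractions in the power calculation.

This recipe rests on healthy mice from one laboratory, so verify it against pure broth on both diets. The broth also changes the question. The experiment will test whether inulin alters replication potential in this medium, and cannot establish replication rates in the intestine.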